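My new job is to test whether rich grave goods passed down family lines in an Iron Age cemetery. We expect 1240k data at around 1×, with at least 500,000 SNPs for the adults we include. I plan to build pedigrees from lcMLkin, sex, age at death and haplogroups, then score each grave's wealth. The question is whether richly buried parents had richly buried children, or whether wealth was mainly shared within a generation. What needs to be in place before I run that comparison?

Everything depends on getting the generations right. At this quality, lcMLkin can file a parent and child under siblings while sorting everyone else properly, possibly owing to genotype errors. A wealthy mother and daughter would then count as sisters, and evidence for inheritance would become evidence for sharing within a generation.

Before looking at the grave goods, I'll impute each genome on its own with GLIMPSE and run ancIBD across all pairs. For segments above 12 cM, I'll plot how many there are against their combined length. Almost complete autosomal sharing, in about one stretch per chromosome, points to parent and child. Roughly three quarters, in more stretches, points to siblings.

Where I'm still hesitant, I'll plot BREADR mismatch rates in 1 Mb windows next to firm pairs of both kinds with similar coverage. Real siblings should swing more widely.

If both checks disagree with lcMLkin, I'll try their version of the tree and see whether ages, sexes, haplogroups and other relatives bear it out. Pairs I can't resolve will count as first-degree kin, and I'll leave them out of the comparison between generations.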